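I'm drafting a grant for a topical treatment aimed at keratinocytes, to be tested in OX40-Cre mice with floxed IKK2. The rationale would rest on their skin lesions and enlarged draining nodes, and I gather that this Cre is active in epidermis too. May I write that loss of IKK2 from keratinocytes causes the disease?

Call it the most likely cause. You can say outright that the driver recombines a reporter in healthy epidermis, that deletion outside T cells drives these lesions, and that lymphocytes hasten them without being needed. Propose quantitative PCR of deleted and intact IKK2 alleles in sorted keratinocytes, T cells and B cells from healthy mutants and littermates, since biopsy bands cannot distinguish epidermal from germline deletion. If keratinocytes are recombined, try mutant marrow in irradiated Cre-negative hosts, with control and reciprocal grafts, to separate donor from host. Present the keratinocyte explanation as your leading hypothesis.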